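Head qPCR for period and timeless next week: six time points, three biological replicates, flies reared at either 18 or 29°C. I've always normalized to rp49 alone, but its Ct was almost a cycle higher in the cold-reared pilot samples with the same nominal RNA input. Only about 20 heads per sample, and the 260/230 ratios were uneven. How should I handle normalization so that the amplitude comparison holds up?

I'd normalize to the geometric mean of three references validated across both temperatures and all time points. Your rp49 shift could well be technical, since uneven 260/230 ratios suggest carryover that can distort RNA readings or inhibit reverse transcription, but real temperature dependence is also possible.

Use the pilot material to sort this out this week:

- Remeasure the RNA with a fluorescent assay, because absorbance is unreliable at low yields.
- Run rp49 alongside candidates such as Act5C, eIF1A, 14-3-3 epsilon and Su(Tpl). If all shift together, suspect input or reverse transcription. If rp49 moves alone, drop it. Rank the rest with geNorm or NormFinder.
- Test a fivefold cDNA dilution, which should add about 2.3 cycles. A clearly smaller shift suggests inhibition, so clean up the RNA.

Twenty heads is enough. With TRIzol, add glycogen and a second 75% ethanol wash. Treat with DNase, reverse transcribe equal amounts (around 200 ng) with one master mix, and include no-RT controls. Mix temperatures and time points within extraction batches, and keep each complete biological replicate on one plate per gene. Check that primer efficiencies are about 90 to 110%, and target exons shared by all isoforms, because per and especially tim splicing changes with temperature.

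For the analysis, fit a 24-hour cosinor to log2 normalized expression and test the interaction of temperature with the sine and cosine terms, estimating amplitude and phase differences separately. A constant reference offset between temperatures cancels out of log amplitude and peak-to-trough ratios, so even a real rp49 shift needn't spoil that comparison. It would bias mean levels and linear amplitudes, and a reference that cycles would bias everything, so plot each reference against time.

If no references hold steady across temperatures, use those that are flat over time, scale each series to its own daily mean and report relative amplitude only. Showing the same conclusion with each reference separately makes it much more convincing.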